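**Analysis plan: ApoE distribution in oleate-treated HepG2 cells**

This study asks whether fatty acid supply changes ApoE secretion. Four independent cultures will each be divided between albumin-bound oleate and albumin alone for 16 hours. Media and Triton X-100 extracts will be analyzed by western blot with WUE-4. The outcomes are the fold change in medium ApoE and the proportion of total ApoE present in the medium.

Base both outcomes on neuraminidase-digested aliquots, each run beside a mock digest. Sialylation suppresses WUE-4 signal despite denaturation and may differ by compartment or treatment, so untreated lanes could understate export or hide an increase. Incubate all media and extracts at 37°C for one hour, extending until signals plateau. From digested signals scaled to the whole culture, calculate oleate medium/control medium and medium/(medium + extract). Whether oleate alters this bias is uncertain, so report every digested/mock ratio. The bias cancels only where those ratios agree.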